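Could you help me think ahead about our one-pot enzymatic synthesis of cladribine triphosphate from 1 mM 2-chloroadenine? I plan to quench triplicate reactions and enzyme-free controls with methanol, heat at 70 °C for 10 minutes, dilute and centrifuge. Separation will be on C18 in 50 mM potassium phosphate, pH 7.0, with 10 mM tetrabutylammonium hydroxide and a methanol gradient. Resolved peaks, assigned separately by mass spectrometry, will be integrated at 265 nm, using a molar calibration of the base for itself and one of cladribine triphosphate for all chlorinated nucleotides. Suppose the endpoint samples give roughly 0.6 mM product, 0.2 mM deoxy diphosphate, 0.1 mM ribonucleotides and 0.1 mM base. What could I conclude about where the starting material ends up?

Your four pools sum to 1.0 mM, matching the input, but that is meaningful only if one calibration suits all the nucleotides. It would mislead if their molar absorbances differed substantially. They share the same 2-chloroadenine chromophore, and neither extra phosphates nor the 2′-hydroxyl changes its absorbance at 265 nm by more than a few percent, too little to alter this distribution. The free base has its own calibration, and the peaks are resolved and independently identified.

You could conclude that essentially all the starting material is accounted for, within measurement error. About 60% becomes cladribine triphosphate, 20% is the deoxy diphosphate, 10% is in ribonucleotides and 10% remains as base.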